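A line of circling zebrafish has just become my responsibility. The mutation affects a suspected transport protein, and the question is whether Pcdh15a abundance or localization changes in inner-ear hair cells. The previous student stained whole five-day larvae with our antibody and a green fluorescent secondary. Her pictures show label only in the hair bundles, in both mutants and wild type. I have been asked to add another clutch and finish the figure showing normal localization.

Can I really write "normal"? Her pictures establish that some protein reaches the bundles, which can happen even with poor transport. They say nothing about depletion in the cell body, where it is made, because wild type has no visible signal to lose. Another clutch stained her way would share that blind spot.

So my priority is to make the wild-type cell-body pool visible. I'll split the larvae, keep her stain for judging bundles, and take the rest from primary antibody into tyramide amplification.

On the first day, they get five half-hour washes in PBS containing 0.01% Tween-20, a 20-minute postfix in 4% paraformaldehyde, a rinse and fresh block. They spend the night at 4°C in 1:250 biotinylated secondary against the primary's host.

Next morning I repeat those washes. Avidin and biotinylated peroxidase from the Vectastain Elite ABC kit, each at 1:100 in block without azide, stand together for 20 minutes before going on for 25. At least four five-minute washes follow. Fluorescent tyramide, 1:50 in prewarmed amplification buffer, goes on for 20 minutes. Cold 0.1 M Tris (pH 7.5) with 0.15 M NaCl and 0.1% Tween-20 stops development and serves for several final washes. Then I mount in antifade and image entire cells in confocal slices of about 0.8 µm.

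A wild-type trial run will set the antibody dilution and timing, giving distinct cell bodies while the reaction is still climbing. Every genotype then gets exactly that treatment. I also need larvae deficient in Pcdh15a, where cytoplasmic label should fall, and larvae without primary, to catch stray secondary and endogenous biotin or peroxidase.

Experience with this approach is limited, so only my paired stains will show whether it helps for Pcdh15a. The figure will score bundles and cell bodies separately, without fold changes from the nonlinear tyramide signal.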